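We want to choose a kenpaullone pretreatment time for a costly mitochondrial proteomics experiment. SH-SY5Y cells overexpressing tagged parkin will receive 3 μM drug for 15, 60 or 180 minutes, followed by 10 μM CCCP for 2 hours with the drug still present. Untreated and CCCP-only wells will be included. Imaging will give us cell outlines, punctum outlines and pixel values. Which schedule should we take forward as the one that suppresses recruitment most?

Rank the schedules by punctum area and relative intensity. Recruitment moves fluorescence from cytoplasm onto mitochondria, producing N outlined regions per cell, each with an extent and a brightness. Summing their extents gives A = a₁ + … + aₙ. Comparing their brightness with the pool left behind gives R = mean punctum fluorescence / mean remaining cytoplasmic fluorescence. When N = 0, A is zero and R is undefined, so report that fraction.

All three quantities respond to CCCP, but here mean N can miss partial inhibition that A and R detect. Choose the pretreatment that lowers A and R furthest below CCCP alone.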